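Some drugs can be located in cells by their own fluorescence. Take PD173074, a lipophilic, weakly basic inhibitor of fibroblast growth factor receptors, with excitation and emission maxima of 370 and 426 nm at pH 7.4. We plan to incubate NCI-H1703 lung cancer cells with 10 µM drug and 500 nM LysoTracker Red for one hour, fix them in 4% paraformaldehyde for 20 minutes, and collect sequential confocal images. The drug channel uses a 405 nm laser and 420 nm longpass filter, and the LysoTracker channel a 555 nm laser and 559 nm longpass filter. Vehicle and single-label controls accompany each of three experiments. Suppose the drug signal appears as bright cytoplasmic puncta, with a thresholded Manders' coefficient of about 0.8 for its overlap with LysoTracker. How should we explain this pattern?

A lipophilic weak base crosses membranes in its neutral form, becomes protonated in acidic compartments and then leaves slowly. A lysosome near pH 5 can in principle concentrate such a compound a few hundredfold over the cytosol, so puncta are what the chemistry predicts.

If that reading proved wrong despite clean controls, the likeliest hidden step would be equating brightness with concentration. Vehicle and single-label samples reveal autofluorescence and bleed-through, but cannot show whether acid makes the drug brighter or shifts its excitation towards 405 nm. Because you are exciting on the shoulder of its spectrum, a shift could matter. To create bright puncta from evenly distributed drug, however, it would need to give at least a severalfold gain in compartments that were still acidic during imaging. Fixation stops the proton pumps and largely dissipates the gradient, and the most basic group is a side-chain amine separated from the fluorophore. The local environment may affect intensity, but it is unlikely to create the whole pattern.

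Fixation itself is the other step those controls cannot assess, since the drug is not reliably crosslinked and can leak once the gradient fades. That would mainly weaken the puncta or add diffuse signal. For it to mislead you about location, the drug would have to move into the very organelles that LysoTracker marked in life, just as the force attracting it there disappeared. That is improbable.

The best explanation is that PD173074 accumulates in lysosomes and related acidic compartments by ion trapping. The coefficient means that about 80% of the above-threshold drug signal lies in LysoTracker-positive pixels, which is not the same as 80% of the cell's drug. Bafilomycin A1 pretreatment should largely abolish the puncta if you want further support for the mechanism, but the localization stands on the planned experiment.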